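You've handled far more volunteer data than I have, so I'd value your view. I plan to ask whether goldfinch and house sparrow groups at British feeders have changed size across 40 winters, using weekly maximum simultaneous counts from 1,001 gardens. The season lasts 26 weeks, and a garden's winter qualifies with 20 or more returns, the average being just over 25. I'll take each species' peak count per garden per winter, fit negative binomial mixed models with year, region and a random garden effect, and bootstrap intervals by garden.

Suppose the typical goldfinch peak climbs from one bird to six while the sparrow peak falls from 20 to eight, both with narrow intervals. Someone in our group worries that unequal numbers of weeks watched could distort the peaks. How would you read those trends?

A maximum can only rise as more weeks are watched, so the concern has a real basis. However, qualifying winters contain 20 to 26 returns, and an average above 25 means most are nearly complete. Even with 20 randomly placed weeks, the highest week is captured about 77% of the time, and otherwise the runner-up usually substitutes. The overall bias is probably a few percent at most, against a sixfold rise and a 60% fall. A drift in effort would also push both species in the same direction, whereas they move oppositely on the same returns.

A separate consideration is what the peak measures. If winters without goldfinches enter as zeros, part of the rise reflects more gardens being visited. That could be an appreciable share when the starting value is one bird, so repeating the model for occupied garden-winters would separate wider use from larger gatherings. It would not undo the change in peak numbers.

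The trends should be read as real: the largest winter gatherings at these feeders have grown about sixfold per garden for goldfinches and shrunk by about 60% for house sparrows. Unequal weeks watched cannot plausibly explain either.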